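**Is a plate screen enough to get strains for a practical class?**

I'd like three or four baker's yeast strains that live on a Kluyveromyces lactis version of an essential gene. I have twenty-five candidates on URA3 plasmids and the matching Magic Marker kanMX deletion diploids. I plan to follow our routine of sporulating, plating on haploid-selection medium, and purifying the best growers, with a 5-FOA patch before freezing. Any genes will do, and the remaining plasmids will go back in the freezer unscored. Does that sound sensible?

Yes, go ahead with the plates.

Magic Marker plating causes trouble when someone reads a lack of growth as evidence that a gene cannot complement. It can miss something like a third of real rescues, though labs' results are mixed, and the misses include partial rescue and even rescue by the native gene. People who need an answer for every construct therefore take their negatives to tetrad dissection in ordinary heterozygotes.

You say that any genes will do and that the rest will stay unscored. An overlooked rescue costs you one candidate and leads to no false conclusion, so your routine fits the job.

1. Transform each diploid with its candidate plasmid and select without uracil. Carry along the customary empty-vector and native-gene controls.
2. Grow the transformants overnight without uracil, wash them, and sporulate them by your normal recipe.
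3. Plate equal amounts of the candidate and control cultures on haploid-selection medium containing G418 and lacking uracil. This selects for haploids with both the deletion and the plasmid.
4. Incubate at 30°C for two to three days, and choose candidates that give clearly more colonies than their empty-vector controls. Vigorous growers will be the easiest for students to handle.
5. Streak those for single colonies, and do your usual 5-FOA patch. A strain that depends on the plasmid will fail to grow there.
6. Grow up the matching colonies from the selective plate and make glycerol stocks.

Leave the other constructs unresolved, just as you intend. There is no need to replate them, compare assays or dissect anything. Once you have three or four healthy replacement strains, freeze them and get on with preparing the class.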